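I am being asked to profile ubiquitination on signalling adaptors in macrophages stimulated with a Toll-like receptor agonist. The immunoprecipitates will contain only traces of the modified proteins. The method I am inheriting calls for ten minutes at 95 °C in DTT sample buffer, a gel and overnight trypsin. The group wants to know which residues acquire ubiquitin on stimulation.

If I follow that method and find only lysines, I cannot conclude that only lysines are used. DTT breaks ubiquitin's bond to cysteine, and both the heating and a warm night at pH 8 release it from serine. Ester sites can be mapped from cells, but the fraction that survives this preparation is unknown.

The main change is to elute into room-temperature SDS with no thiols, reducing with TCEP if required. I will also leave out iodoacetamide, which can counterfeit diglycine, and allow +114.0429 Da on cysteine, serine and threonine as well as lysine.

For controls, I will load ubiquitin onto UbcH5c and its C85S mutant using E1 and ATP. Unless fragments locate diglycine on their active-site cysteine and serine, my preparation needs work. Plentiful E2 conjugates give those peptides even after boiling, so good controls will not prove that traces of adaptor kept their ubiquitin.

Where the controls pass and an adaptor yields nothing, I will see whether three hours of Arg-C Ultra and Lys-C at pH 5 and 37 °C does better. Any linkage still lacking fragment evidence goes to the group as unresolved.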